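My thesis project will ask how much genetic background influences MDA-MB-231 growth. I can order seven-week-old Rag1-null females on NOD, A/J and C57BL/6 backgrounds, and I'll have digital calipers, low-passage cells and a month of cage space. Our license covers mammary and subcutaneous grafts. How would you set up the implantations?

Begin with placement, because you can observe the host only through the tissue around the graft. Differences that restrict growth in one environment may have no visible consequence in another. Your strains can look alike in the fat pad while separating in the flank, so a purely mammary design could understate your answer. Yet a stromal gene's influence on this line can show only in the fat pad. The evidence is limited, but neither site can be trusted to reveal everything.

Split each strain randomly between flank and fourth fat pad. Inject 2.5 million cells in 100 µL of phosphate-buffered saline, omitting Matrigel if possible. Follow growth for four weeks, but compare sites around day 21, since tumors ulcerate above roughly 500 mm³. Check that NOD outgrows C57BL/6 in the flank, test the strain-by-site interaction, and read a null at either site as a statement about that site alone.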